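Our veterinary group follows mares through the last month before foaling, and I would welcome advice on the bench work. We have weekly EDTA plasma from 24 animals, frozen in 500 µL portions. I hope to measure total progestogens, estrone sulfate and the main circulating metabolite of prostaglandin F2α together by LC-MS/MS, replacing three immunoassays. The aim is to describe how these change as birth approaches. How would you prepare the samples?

The usual route is to add phosphoric acid to loosen protein binding and then remove the protein. Unfortunately, that acid can depress recovery for a mixed panel, and simply omitting it still leaves bound hormone liable to end up in the precipitate.

Use an enzyme for the release. To each portion, already containing internal standards, add 10 µL of 20 mg/mL proteinase K plus 10 µL of 0.25 M calcium chloride. Keep it shaking briskly at 37 °C for 15 minutes. Then mix in 250 µL of 0.1 M zinc sulfate and 500 µL of chilled methanol, and centrifuge cold. Bring 750 µL of the clear liquid to approximately 25% methanol with 450 µL of water. Pass it through 20 mg of conditioned HLB, followed by 1 mL each of water, 5% acetonitrile and acetonitrile, keeping the last fraction.

I cannot promise the same benefit in horses. Split a mare pool, omit the enzyme from half, and compare unnormalized areas, since internal standard ratios hide losses.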